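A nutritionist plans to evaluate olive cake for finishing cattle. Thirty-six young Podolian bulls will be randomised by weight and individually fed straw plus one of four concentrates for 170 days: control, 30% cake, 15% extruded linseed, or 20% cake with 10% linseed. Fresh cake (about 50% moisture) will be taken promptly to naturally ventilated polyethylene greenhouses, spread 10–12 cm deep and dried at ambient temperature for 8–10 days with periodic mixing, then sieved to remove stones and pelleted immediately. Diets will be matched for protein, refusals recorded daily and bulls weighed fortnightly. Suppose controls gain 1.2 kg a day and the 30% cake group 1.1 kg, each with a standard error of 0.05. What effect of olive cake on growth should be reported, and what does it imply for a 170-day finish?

Report an estimated reduction of 0.10 kg a day, which is not statistically significant. The difference has a standard error of about 0.07, giving a 95% interval of roughly −0.25 to +0.05 kg a day. Over 170 days, that means about 17 kg less gain (187 versus 204 kg), with plausible values from 42 kg less to 8 kg more.

Mould could grow on wet cake, but prompt spreading, ventilation and mixing limit the opportunity, and the rumen degrades several mycotoxins. Any minor spoilage would also be part of the performance of cake dried this way, so the comparison stands. A modest growth penalty is possible, but unproven.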